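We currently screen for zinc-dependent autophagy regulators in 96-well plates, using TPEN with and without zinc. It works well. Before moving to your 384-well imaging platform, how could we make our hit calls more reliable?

Add a copper counterscreen, because TPEN can also strip copper in aerated cultures and zinc blocks that too. Run nontoxic doses of the cell-permeant Cu(I) chelator PSP-2, with and without equimolar Cu(I). Hits reproduced by only the unloaded form implicate copper.

I would call candidates on the difference between TPEN and TPEN plus zinc for each perturbation, requiring agreement across three independent runs. Normalize to controls on each plate, start with a robust z-score cutoff of 3, and flag wells that lose over half their cells.

Retest hits with and without bafilomycin A1 (100 nM, 2 to 4 hours), since extra LC3 puncta can mean induction or blocked degradation. Confirm with independent reagents and Chelex-treated medium (other metals restored) with zinc add-back, because TPEN also binds iron and manganese.

Before scaling up, run a 384-well pilot of controls and known hits, aiming for a Z′ near 0.5 or better. Start with a quarter of your cells per well, fill the outer wells with medium, and retitrate TPEN, as its potency shifts with cell density.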